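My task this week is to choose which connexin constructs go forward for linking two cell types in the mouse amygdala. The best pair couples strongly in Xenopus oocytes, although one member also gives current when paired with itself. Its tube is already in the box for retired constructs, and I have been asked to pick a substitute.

I am taking that tube back out. Oocyte self-coupling can fail to show up in mammalian cells, so retirement is premature. With only one known example, I need a direct check. I will verify trafficking in HEK cells without Cx43 or Cx45, then record about ten pairs per combination alongside untransfected pairs. If the partners conduct together and each alone stays at baseline, precisely enough to exclude meaningful leakage, they advance to controlled mouse tests. I will seek a substitute if the unwanted current survives the change of host.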